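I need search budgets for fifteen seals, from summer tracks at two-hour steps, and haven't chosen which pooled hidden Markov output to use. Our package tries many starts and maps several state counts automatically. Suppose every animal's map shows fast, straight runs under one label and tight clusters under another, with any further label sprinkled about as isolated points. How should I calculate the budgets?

Any budget depends on the categories allowed, because a fit forces every observation into one of them. Probe measurements on arteries suffer likewise when a model that presumes a surface coat reports bare cells as thinly coated. For seals, the danger is that broad searching gets filed under transit, making wide searchers look like poor foragers.

That would show as winding stretches within transit, which a third state would pick out coherently. In the maps you describe, transit is already quick and direct, and the extra label follows no pattern. Those are the conditions for keeping two states. Use that output, and report each seal's search fraction as putative foraging.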